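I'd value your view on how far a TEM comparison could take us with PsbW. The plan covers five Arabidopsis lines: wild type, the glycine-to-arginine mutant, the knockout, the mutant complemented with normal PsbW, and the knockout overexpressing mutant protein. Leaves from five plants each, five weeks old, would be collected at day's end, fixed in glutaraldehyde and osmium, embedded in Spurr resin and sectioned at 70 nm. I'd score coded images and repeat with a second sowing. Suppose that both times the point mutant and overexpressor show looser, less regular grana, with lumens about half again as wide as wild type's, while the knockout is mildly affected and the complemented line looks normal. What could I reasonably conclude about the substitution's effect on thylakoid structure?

The lumen width catches my eye first, because glutaraldehyde, osmium and dehydration can all shift membrane spacing. Could fixation be creating the phenotype? All five lines get the same processing, so general swelling or shrinkage would be shared. It would have to act selectively on leaves with the mutant protein, in two backgrounds and two sowings, and stop when normal PsbW is supplied. Even that would require an underlying difference in their thylakoids. With less regular stacking as well as a 50% widening, I'm comfortable with the comparison, although the absolute widths belong to fixed tissue.

So I think you could conclude that the substitution disrupts grana organisation and widens the lumen. Rescue ties the defect to PsbW, and the overexpressor reproduces it independently. Since the knockout is milder, the mutant protein is doing something harmful beyond losing its normal function, and adding normal PsbW can counter that. The images won't tell you the molecular mechanism, but with plants as your replicates, they would support the structural claim well.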